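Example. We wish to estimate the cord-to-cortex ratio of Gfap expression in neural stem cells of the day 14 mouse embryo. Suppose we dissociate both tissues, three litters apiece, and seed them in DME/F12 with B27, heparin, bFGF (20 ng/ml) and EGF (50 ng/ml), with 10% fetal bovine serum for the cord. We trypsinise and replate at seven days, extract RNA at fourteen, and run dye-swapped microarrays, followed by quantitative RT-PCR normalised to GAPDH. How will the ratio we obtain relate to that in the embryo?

Our ratio will probably be far higher than the embryo's, and it cannot be used to estimate it.

The reason is that only the cord cells receive serum. In bFGF and EGF without serum, the cortical cells will grow mostly as floating spheres of undifferentiated progenitors. In 10% serum, the cord cells will attach and many will become astrocytes, even with the growth factors present. Gfap is strongly induced in astrocytes, whereas it is low in the stem cells of both regions at day 14. Two weeks is ample time for this change, which could raise the ratio by roughly an order of magnitude or more.

Dye swaps, GAPDH normalisation and replicate litters cannot correct this, because every cord sample shares the same treatment. The arrays and PCR will simply agree on a difference dominated by the medium.

We should grow both tissues without serum to compare cultured stem cells. For the ratio in the embryo, we should extract RNA from freshly sorted progenitors, since culture itself alters Gfap expression.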